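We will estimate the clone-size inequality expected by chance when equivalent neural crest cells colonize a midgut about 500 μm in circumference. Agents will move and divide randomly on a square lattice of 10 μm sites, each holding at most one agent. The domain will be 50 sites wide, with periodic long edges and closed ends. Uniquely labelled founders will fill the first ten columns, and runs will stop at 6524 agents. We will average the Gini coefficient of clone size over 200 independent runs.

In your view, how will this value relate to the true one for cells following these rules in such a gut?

Periodic boundaries are usually used to make a small patch stand in for a much wider sheet. That can exaggerate clonal dominance, because a narrow front holds few lineages and loses them to drift sooner. For this to bias your estimate, though, the real front would have to be wider than the simulated one. Neural crest cells colonize a thin layer around a tube, and 50 sites of 10 μm reproduce its 500 μm circumference. The wrap-around is therefore real geometry, and any takeover by a few leading clones belongs in the answer.

The closed far end would matter only if cells reached it. Your 6524 agents occupy about 130 columns when packed, or 1.3 mm, so a domain extending comfortably beyond the looser leading edge removes that concern.

Your average should match the true expected Gini coefficient for cells following these rules in such a gut, apart from a small Monte Carlo error of about one fourteenth of the standard deviation between runs. It applies to 500 founders grown to 6524 cells, with all founders counted, and needs no correction for lattice width or periodic boundaries.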